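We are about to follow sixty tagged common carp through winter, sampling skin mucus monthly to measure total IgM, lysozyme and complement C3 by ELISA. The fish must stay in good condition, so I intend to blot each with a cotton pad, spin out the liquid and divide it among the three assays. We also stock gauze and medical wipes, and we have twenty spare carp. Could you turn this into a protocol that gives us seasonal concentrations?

The most important change is to choose an absorbent for each protein before you start. Materials retain proteins selectively, so using cotton every month could understate a target all winter or push it below detection. In salmon mucus, wipes tend to preserve specific IgM but lose C5, gauze does the reverse, and cotton loses both. That evidence is thin and may not apply to carp, your targets or your brands, so measure recovery yourself.

1. Scrape mucus from the twenty spare fish, keeping their samples separate.
2. Divide each into four 300 µL aliquots.
3. Load them into 0.45 µm centrifugal filters. Three should contain comparable amounts of cotton, gauze or wipe, and the control should contain no absorbent.
4. Spin at 13,000 × g for ten minutes at 4°C.
5. Assay all three proteins, keeping each fish's aliquots together on one plate with a standard curve.
6. Calculate percentage recovery as 100 × absorbent concentration / control concentration.
7. For each protein, choose the material with high, consistent recovery in weak and strong samples alike. A nonsignificant loss does not prove full recovery. Adopt a single material only if it passes for all three.

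Next, confirm on live carp that each chosen material yields enough liquid without harming the skin. At each sampling, lay separate 2.5 × 7 cm pieces on untouched skin until wet, about fifteen seconds. Keep a fixed body position for each material, since levels can vary along the fish.

Put each piece in its own filter tube on ice and spin it within two hours. Never pool different materials. Label the filtrates by analyte and freeze them at −80°C. Buy enough of each product for the whole winter, because changing brands means repeating the recovery test.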